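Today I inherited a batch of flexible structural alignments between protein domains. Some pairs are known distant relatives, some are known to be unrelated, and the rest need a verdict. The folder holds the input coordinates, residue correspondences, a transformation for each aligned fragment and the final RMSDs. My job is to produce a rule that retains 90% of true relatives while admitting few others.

What I need is a measure of overall arrangement. Those final RMSDs conceal it: placing each fragment separately flatters unrelated pairs too, even when bends carry a cost.

So I'll save only the correspondences, return to the untouched Cα coordinates, and do one least-squares rigid fit per pair. All N matches stay in, as the bad fits are informative. With that new RMSD, I'll tune m and an upper limit on RMSD − mN to exclude the most unrelated pairs at 90% sensitivity. Strongly hinged relatives could fail, so I'll look at those individually.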